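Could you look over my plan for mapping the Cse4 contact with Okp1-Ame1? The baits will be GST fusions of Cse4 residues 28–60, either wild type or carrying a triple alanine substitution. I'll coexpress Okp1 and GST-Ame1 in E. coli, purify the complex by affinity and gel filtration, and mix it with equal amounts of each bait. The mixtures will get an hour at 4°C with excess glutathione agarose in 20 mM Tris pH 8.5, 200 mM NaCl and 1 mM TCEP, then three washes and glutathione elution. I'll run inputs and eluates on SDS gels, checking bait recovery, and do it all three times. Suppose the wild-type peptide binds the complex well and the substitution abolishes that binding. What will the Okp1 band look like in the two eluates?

The thing that stops me is that Ame1 carries GST, just like your baits, and I don't see a cleavage step. Would that matter much? A little nonspecific sticking to GST or agarose might survive three washes as a faint background, but this is the very affinity interaction the resin is made for. Gel filtration won't remove a fused tag, and with resin in excess, the baits won't compete the complex off. GST-Ame1 will bind directly, bring Okp1 along, and elute with glutathione whether or not Cse4 is touching it.

So I'd expect a strong Okp1 band of about the same intensity in both eluates, even though the substitution abolishes binding. Bait recovery would look fine and all three repeats would agree, which could easily persuade you that those residues don't matter.

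I'd cleave GST from Ame1 if the construct has a protease site, then pass the preparation over glutathione resin to remove free tag and uncut complex before gel filtration. Otherwise, reclone Ame1 with a His tag. Either way, include resin-only and GST-only pulldowns, which should retain little or no Okp1. You could also keep the present complex and use biotinylated Cse4 peptides on streptavidin beads.

Once only the bait can bind the resin, you should see Okp1 and Ame1 clearly with wild type and at background levels with the triple alanine mutant.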